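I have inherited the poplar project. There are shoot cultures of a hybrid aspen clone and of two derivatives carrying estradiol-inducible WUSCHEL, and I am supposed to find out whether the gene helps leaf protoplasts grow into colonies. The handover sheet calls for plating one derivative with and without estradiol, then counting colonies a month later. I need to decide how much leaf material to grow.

I need leaves from the original clone too. The sheet assumes that no estradiol means no transgene expression, but these constructs can leak, and a trace of WUSCHEL might suffice. Both sets of wells would then benefit, and comparing them would hide it.

So both genotypes get plated at equal density, with an untreated well plus vehicle, 0.1, 1, and 5 µM estradiol, each in 0.1% DMSO. I'll dose one series at plating and another just before division starts, which may work better. A pilot will give me that day.

That means 18 wells for each of three isolations. I'll score colonies per protoplast plated and test transgenic against original clone under every treatment, including zero estradiol, blocking by isolation and correcting for multiple tests.

RT-qPCR will show where uninduced cells sit on the expression scale. Any gain without inducer must also be checked in the second derivative, since insertion site or preparation quality could cause it. I have no evidence yet that poplar behaves this way, so the doses are provisional.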